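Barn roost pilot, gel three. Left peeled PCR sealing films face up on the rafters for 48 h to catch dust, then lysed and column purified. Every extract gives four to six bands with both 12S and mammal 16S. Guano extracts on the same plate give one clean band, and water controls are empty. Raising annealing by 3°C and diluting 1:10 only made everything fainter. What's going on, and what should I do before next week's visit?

My best bet is the films themselves. Adhesive PCR seals used as air collectors can give multiple off-target bands with both markers, and changing the kit, altering lysis time or removing inhibitors is unlikely to cure it. Why is uncertain, but barn dust is rich in bacterial, fungal and plant DNA, which these primers can amplify when little vertebrate DNA is recovered. Clean guano bands and empty controls suggest the PCR is sound, and fading with dilution argues against inhibition.

Before the visit, run the film products beside a guano product on a 2 to 3% gel. If there is a band at the expected size, excise it for amplicon sequencing, trying just a few first. Sanger is quicker, but mixed species may make it unreadable. Also spike a little diluted guano DNA into a film extract and into water. Similar target bands point to scarce template, while a weaker one in the extract suggests inhibition, perhaps from adhesive. Extract an unexposed film too, since water controls don't test the film or columns.

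Next week, switch to dry sterile cotton gauze, which tends to amplify more cleanly. Hang a dozen or more 7.5 cm squares on clean steel rings beneath roosting spots or near the exit for 48 h, with a few films alongside as a check. Extract each whole with DNeasy Blood & Tissue, as other kits can recover far fewer species. Include a field blank, elute in about 50 µL, and run triplicates with a hot-start polymerase at your original annealing temperature.

If gauze is also poor, try a small fan drawing air through a filter overnight. For simply identifying the bats, your guano already works.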